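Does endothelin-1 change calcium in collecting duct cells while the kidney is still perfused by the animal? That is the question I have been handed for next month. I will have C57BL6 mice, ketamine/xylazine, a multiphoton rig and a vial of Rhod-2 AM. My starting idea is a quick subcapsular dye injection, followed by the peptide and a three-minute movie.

The quick injection would leave my ducts almost unlabelled, and adding sulfinpyrazone would not fix that. I need to micropuncture a surface tubule or the interstitium beside it and run in 10 µM dye at 5–10 nl/min for 15–20 minutes.

Once loaded, some cells will show roughly threefold peaks on their own, which I could easily credit to endothelin. I will film three minutes before dosing as well as three after, repeat this in vehicle mice, and accept only changes in peak size or frequency beyond those controls.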